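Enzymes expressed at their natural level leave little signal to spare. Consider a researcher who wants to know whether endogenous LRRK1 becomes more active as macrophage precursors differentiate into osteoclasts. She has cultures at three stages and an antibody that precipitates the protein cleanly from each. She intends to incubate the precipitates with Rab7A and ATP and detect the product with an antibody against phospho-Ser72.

The customary approach is to extract in 1% Triton X-100 and judge the preparation by its yield. For LRRK1 this is misleading, because yield stays normal while activity falls, and an active kinase may appear nearly silent. Extraction in 0.3% CHAPS or the costlier 1% digitonin gives activity nearer that of recombinant LRRK1.

She should therefore lyse on ice in CHAPS buffer with phosphatase and protease inhibitors, clarify, and precipitate. The beads are washed without Triton, twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl and once in kinase buffer. They then receive 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Stages are compared by (phospho-Rab7A / total Rab7A) / LRRK1 signal.

This advice rests on limited work with overexpressed protein, so she should first compare detergents on sister cultures, including a recombinant reference. For direct blots of cellular phospho-Rab7A, Triton remains suitable and extracts about twice as much Rab7A. The readout thus determines the buffer.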